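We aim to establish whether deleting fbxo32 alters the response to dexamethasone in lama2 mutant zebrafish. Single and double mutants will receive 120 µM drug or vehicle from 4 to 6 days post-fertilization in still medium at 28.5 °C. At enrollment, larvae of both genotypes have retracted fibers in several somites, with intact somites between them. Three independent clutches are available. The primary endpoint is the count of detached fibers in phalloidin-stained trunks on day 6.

Collect all four groups directly from their rearing temperature and use the standard staining workflow.

Steroid experiments need an extra step when fibers weaken without tearing, probably because larvae are too inactive to strain them. Counts then sit near zero, and an hour of swimming at 39 °C before fixation can uncover genotype differences. In this study, both genotypes already lose fibers in still medium at normal temperature. There is damage to count, and heating could destroy the remaining intact somites and obscure differences.

The work will proceed as follows.

1. Randomly allocate larvae of each genotype to drug or vehicle within each clutch. Include at least 20 per group across the three independent runs, with equal volumes and densities.
2. Record deaths daily and at collection. Report them by group, because selective loss of severely affected larvae would lower the apparent damage.
3. On day 6, anesthetize survivors in 0.2 mg/mL tricaine. Transfer them gently and promptly into 4% paraformaldehyde, and leave them at 4 °C for at least 18 hours.
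4. Wash, permeabilize, and stain all groups from a run together. Image the same range of somites at the same depths.
5. Have a scorer who is unaware of genotype and treatment count curled fibers that have pulled away from somite boundaries. Each larva contributes one total.
6. Set severity classes before unblinding. Begin with 0, 1–6, and 7 or more detached fibers, and raise the boundaries if the pooled counts crowd into the highest class.
7. Compare drug with vehicle within each genotype by chi-square test, substituting an exact test when expected counts are small.
8. Test whether the drug response differs between genotypes using ordinal regression with genotype, treatment, their interaction, and clutch.

Results will be shown for each clutch and reported as spontaneous fiber detachment under normal rearing conditions.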